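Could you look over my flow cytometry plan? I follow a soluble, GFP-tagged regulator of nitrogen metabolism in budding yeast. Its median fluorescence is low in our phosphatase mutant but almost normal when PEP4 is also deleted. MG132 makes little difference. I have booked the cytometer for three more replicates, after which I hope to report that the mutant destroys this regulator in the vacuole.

Recovery without Pep4 is routinely taken to identify the vacuole, but a cytometer sums fluorescence from all compartments, however many replicates you run. Even near-complete recovery can be cytoplasmic. Losing vacuolar proteolysis might alter amino acid pools and TORC1 signaling, removing a phosphorylation that triggers turnover. That explanation is untested, so examine your own strains.

1. Image wild type, both single mutants and the double mutant with the vacuolar stain CMAC. Quantify vacuole and cytoplasm separately. This matters most, because a direct substrate should collect in protease-deficient vacuoles.
2. In the phosphatase mutant with Pep4 intact, look for luminal fluorescence and blot for free GFP near 27 kDa. Free GFP / (free GFP + full-length fusion) should exceed the wild-type value and drop without Pep4.
3. Run extracts with and without phosphatase treatment. Reduced phosphorylation in the double mutant suggests an upstream effect.
4. Reopen your histograms to see whether all cells recover.

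Report vacuolar degradation if you find vacuolar accumulation and Pep4-dependent GFP release. If recovery is cytoplasmic, say that loss requires Pep4, possibly indirectly.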